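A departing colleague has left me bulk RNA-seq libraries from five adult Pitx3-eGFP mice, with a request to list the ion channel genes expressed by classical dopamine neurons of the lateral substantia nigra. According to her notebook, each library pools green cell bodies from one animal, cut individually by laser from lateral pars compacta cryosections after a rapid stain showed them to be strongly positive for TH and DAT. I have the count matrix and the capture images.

Before I treat these as dopamine profiles, I should think about how the cells reached the tube. Pitx3-eGFP pools mislead when adult midbrain is dissociated and everything green is collected. The reporter also labels mostly medial Dat-low neurons, about half of which lack dopamine machinery, and they can grow from a small share of the tissue's labelled cells to most of the sort. In that situation I would want another identity marker and section counts for comparison.

These cell bodies were cut straight out of sections, each already identified by TH and DAT. Nothing had to survive digestion or a sorter, so there was no opportunity for the Dat-low group to take over. I have no reason to breed another reporter or reweight the counts.

I'll do the ordinary analysis. I'll check library quality, normalise for depth, and list channel genes detected consistently across the five mice. As with any laser capture, I'll look for RNA carried over from neighbouring glia. The table will be labelled as TH-positive, DAT-high neurons of the lateral pars compacta, which is the population she asked about.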